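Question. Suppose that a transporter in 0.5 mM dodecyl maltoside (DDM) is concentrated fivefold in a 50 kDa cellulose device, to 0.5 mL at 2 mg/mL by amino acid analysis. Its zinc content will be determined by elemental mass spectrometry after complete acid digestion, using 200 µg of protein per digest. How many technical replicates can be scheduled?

Model answer. An additive is being filtered along with the sample, and size ratings are unreliable guides to how much stays. Dilute DDM accumulates in this device and in 30 kDa polyethersulfone, yet passes 50 kDa polyethersulfone. Retention depends on the device and starting concentration, and cannot be read from micelle mass.

That matters when a later step responds to detergent. Here digestion destroys it, and the protein is quantified independently, so any accumulation leaves the count unchanged.

Divide as usual. The retentate holds 1 mg of protein, which gives five digests of 100 µL each, or four with some margin for pipetting. No detergent estimate is needed.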